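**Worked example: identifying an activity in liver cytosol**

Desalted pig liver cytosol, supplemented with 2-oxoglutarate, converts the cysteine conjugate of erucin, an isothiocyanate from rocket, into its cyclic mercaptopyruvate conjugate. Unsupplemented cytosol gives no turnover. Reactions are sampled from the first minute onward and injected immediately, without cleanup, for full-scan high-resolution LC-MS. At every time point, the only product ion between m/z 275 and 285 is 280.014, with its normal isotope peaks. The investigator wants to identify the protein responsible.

This product can mislead when it is first seen after purification, because a 4-amino analogue that retains the cysteine nitrogen can convert into it during workup. Here that analogue would appear at m/z 279.030, and it is absent from fresh, unpurified reactions even at the earliest times. Turnover also requires a keto acid. Transamination is therefore the appropriate reading, and a conventional aminotransferase search can proceed.

1. **Establish a quantitative assay.** Choose a protein concentration and incubation time over which product formation is linear. Include boiled cytosol and substrate-free blanks, and prepare the conjugate freshly because it can dissociate in solution.

2. **Measure the coproduct.** Transfer of the amino group to 2-oxoglutarate should yield about one mole of glutamate per mole of cyclic product. Subtract the glutamate formed in the substrate-free blank.

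3. **Test the cofactor.** Preincubate the cytosol with 1 mM aminooxyacetate, which inhibits many pyridoxal phosphate enzymes. Loss of activity supports the involvement of that cofactor, although it does not identify an individual protein.

4. **Fractionate the cytosol.** Use ion exchange followed by size exclusion. Assay each fraction with 2-oxoglutarate and pyridoxal phosphate supplied, so that cofactor loss is not mistaken for enzyme loss. Record total and specific activity at each stage.

5. **Identify candidates.** Analyze active fractions and their inactive neighbors by proteomics. Rank aminotransferases by how closely their abundance follows the activity.

6. **Confirm the assignment.** Express the leading candidates and assay them beside an empty-vector preparation. An active candidate should reproduce the keto acid requirement and form both products. Determine its kinetic constants from initial rates.

Draw the pathway as transamination of the cysteine conjugate followed by ring closure. Since aminotransferases often overlap in substrate range, more than one protein may contribute. The assignment applies to this cytosol preparation, and its importance in the whole animal requires separate evidence.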